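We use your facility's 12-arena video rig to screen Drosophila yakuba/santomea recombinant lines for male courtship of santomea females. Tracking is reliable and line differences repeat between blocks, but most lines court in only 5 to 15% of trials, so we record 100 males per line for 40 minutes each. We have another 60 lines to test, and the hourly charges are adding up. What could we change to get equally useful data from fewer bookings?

Start by testing shorter trials on the recordings you already have. Truncate them at 10, 15 and 20 minutes and compare line rankings and precision per booked hour, including changeover. If most courting males start early, you could nearly halve your bookings. Load spare plates beforehand so you aren't paying for handling.

Then subsample to 40, 50 and 60 males per line. For mapping, lines sharing an allele replicate one another, so keep all 60 and cut males first. If you need to classify individual lines, run 40 each and top up only those near your cutoff. At 10% courtship, 40 males gives a standard error of about five percentage points, against three for 100.

The larger gain may come from making courtship commoner. If you don't already, isolate males, test just after lights on and try smaller arenas. If rates stay low, F1 hybrid females may be rejected less strongly, though they only help if they retain the santomea cue, and you'd need yakuba females alongside to separate each line's preference from its eagerness. Pilot any of these changes on known high and low lines, since they could erase the discrimination you're mapping. Also check whether approaches or following after first contact separate the lines, as these may give a score for many more males.

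Finally, ask whether the camera can resolve a 24-arena plate, which would halve the hours again. Failing that, a simple camera in your own lab will do for scoring whether males court. Keep two reference lines in every block to link old and new data.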